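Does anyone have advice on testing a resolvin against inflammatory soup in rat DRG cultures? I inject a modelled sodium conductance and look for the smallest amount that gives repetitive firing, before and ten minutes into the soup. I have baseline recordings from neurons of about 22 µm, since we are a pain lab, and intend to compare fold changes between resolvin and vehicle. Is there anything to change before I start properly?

Switch to cells above 30 µm, provided they carry your target. Yours are already on the verge of repetitive firing, so even complete protection could go unnoticed. Soup typically cuts the requirement of larger neurons by around half, against a slight drop in small ones. That isn't widely replicated, so try vehicle first.

Find rheobase anew in each solution and at each conductance, and take the lowest nS/pF giving four or more spikes there. Replace fold changes with baseline minus soup, adjusted for baseline. Values can hit zero, which breaks log ratios, and those cells must stay in.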